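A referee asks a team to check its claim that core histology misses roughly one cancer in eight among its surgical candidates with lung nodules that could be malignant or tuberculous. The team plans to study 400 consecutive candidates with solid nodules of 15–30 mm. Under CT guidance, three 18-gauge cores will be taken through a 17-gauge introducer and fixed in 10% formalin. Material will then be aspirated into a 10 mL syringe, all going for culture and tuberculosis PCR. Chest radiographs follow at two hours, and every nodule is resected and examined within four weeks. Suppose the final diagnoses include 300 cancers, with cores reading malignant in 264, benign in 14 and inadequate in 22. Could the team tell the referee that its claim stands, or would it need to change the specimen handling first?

The cores failed to identify 14 plus 22, or 36, of the 300 cancers. That is 12%, close to one in eight, with a 95% confidence interval of roughly 9% to 16%. The question is whether the procedure distorts that figure.

Sending all the aspirate to microbiology forgoes cytology, which might catch some of those cancers. However, the claim concerns core histology, and adding cytology would measure a different, combined test. Diverting material would also leave less for detecting tuberculosis. Nor can aspiration have depleted or bloodied the cores, since they are taken first. Formalin would ruin culture, but it touches only the tissue meant for histology, for which it is the right fixative.

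Sampling could inflate the misses if it were unusually sparse. More passes give more chances of hitting viable tumour, but also more bleeding and diminishing returns, and three 18-gauge cores are ordinary practice. Very small nodules are hard to hit, while large masses often have necrotic centres. Both problems can occur at 15 to 30 mm, but these are the nodules the claim is about, so such failures belong in the count.

The reference standard also holds. Consecutive enrolment limits selection, and resecting every nodule means that cancers with reassuring biopsies cannot escape detection. Four weeks is too short for a new cancer in the same nodule to be a credible explanation.

That leaves the meaning of a miss. Only 14 cancers, or 4.7%, were called benign, but an inadequate core also leaves a cancer undiagnosed, and excluding those cases would flatter the test.

On these results, the team can say with high confidence that the claim stands, with no change to specimen handling. Core histology failed to diagnose about one cancer in eight among its surgical candidates, comprising 14 benign and 22 inadequate readings.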